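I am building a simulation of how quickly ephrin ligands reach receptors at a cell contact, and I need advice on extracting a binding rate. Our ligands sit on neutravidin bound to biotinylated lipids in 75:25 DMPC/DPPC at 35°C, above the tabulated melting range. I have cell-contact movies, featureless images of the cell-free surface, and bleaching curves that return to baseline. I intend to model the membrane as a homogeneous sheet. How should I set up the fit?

Test the homogeneous sheet first, because the fitted rate could absorb errors in your transport model. This close to melting, attaching neutravidin may produce gel islands below optical resolution. Ligands pass between them, so your images and curves would look much the same with or without them. Tables for protein-free lipid cannot decide the matter.

1. Give priority to atomic force microscopy at 35°C. Record 3 µm fields on bare lipid, incubate with your working neutravidin load for about an hour, and look for new islands.
2. Bleach your mixture, neighbouring compositions and pure DMPC, keeping support, temperature, anchors and loading alike. Convert half-time t and circular spot radius w to D = 0.224w²/t. Complete recovery with D consistently below the DMPC-rich plateau points to obstruction.
3. Image coated DMPC and try a warming cycle to distinguish islands from protein clusters. Support for the gel interpretation is indirect and limited to one lipid pair and linker.
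4. If the surface passes, fix D at its measured value and fit the rate. Otherwise, include obstacles in the model or repeat the movies well inside the plateau.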